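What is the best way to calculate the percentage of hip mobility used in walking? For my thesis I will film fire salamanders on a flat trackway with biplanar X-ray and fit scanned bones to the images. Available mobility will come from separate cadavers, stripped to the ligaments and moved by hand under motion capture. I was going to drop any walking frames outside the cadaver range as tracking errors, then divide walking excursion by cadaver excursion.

Keep those frames, and check their alignment before calculating anything. In one fire salamander, and possibly others, routine walking reads around 20° beyond the greatest extension of pooled cadaver hips. Your filter would remove part of that normal stride. The ratio can mislead too, because the totals are similar while both walking endpoints lie further toward extension.

First pool several cadavers, screened for leftover muscle and sparse sampling, and compare endpoints. If walking overshoots, hand your existing scans to a labmate. They should independently redo the pelvic registration and any X-ray alignment for that pose and the closest cadaver pose. If the gap closes or is within repeat error, it counts against neither dataset. If it stays, try comparing complete strides from other living animals. Do not write it off as individual variation or stretch the limit to fit, since its cause is unresolved.

For the thesis, calculate 100 × the overlap of the two ranges ÷ cadaver excursion, and report both pairs of endpoints and any excess beside that percentage.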